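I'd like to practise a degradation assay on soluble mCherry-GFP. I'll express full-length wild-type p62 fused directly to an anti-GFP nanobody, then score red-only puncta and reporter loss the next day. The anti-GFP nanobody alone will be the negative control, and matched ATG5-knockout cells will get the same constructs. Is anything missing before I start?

The standard objection is that reporter loss needn't mean autophagy, and your knockout cells answer it.

I did pause at pairing a nanobody construct with dispersed cargo, because capture then relies on the receptor's own clustering, which a binder can upset even from a distant site. A nanobody that recruits p62 by its UBA domain can break up the oligomers despite intact PB1, leaving a degrader that handles only densely packed targets.

That problem arises from a binder gripping p62. Your nanobody grips GFP, and p62 is supplied as part of the same chain. This direct fusion is the arrangement that does degrade soluble reporter, and it serves as the positive control in such assays. Go ahead as planned, and look for red-only puncta and reporter loss that depend on ATG5.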